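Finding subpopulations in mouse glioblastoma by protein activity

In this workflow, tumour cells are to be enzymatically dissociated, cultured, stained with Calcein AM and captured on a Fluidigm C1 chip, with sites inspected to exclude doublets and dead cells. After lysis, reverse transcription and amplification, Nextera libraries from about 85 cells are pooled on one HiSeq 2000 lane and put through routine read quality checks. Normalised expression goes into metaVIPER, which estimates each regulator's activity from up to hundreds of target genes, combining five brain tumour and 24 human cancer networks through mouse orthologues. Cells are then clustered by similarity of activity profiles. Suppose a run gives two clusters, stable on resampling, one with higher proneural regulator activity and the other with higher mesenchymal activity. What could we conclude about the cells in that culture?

We could conclude that the culture contains cells in two distinguishable regulatory states, one proneural-like and one mesenchymal-like, as judged by inferred protein activity.

Single-cell libraries miss transcripts unevenly, so could the clusters just separate well-covered cells from poorly covered ones? That is unlikely here. One lane shared among 85 cells gives roughly two million reads each, around the depth at which gene detection levels off. Some transcripts are still lost during capture and reverse transcription, but each activity score pools up to hundreds of targets, so losing a subset mostly weakens the score without reversing it. Poor detection would tend to blur both programmes, whereas here each cluster is higher for a different, biologically coherent set of regulators.

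Inspection of capture sites makes doublets and dead cells unlikely explanations, and stability on resampling shows that the split does not rest on a few unusual cells. The two states therefore coexist in this culture, and the regulators that best separate them are sensible candidates for markers and perturbation experiments.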